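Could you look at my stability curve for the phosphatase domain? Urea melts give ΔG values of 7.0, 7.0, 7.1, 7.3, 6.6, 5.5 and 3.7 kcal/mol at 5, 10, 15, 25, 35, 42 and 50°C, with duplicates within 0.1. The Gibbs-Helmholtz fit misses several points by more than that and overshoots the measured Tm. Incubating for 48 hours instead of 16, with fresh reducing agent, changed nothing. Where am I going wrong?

The trouble is at the cold end, where your values level off in a way that no constant-ΔCp curve can follow. Two-state behavior can fail in the cold and give such a plateau, so those values may not be true stabilities and should come out of the fit. The points from 15 to 50°C suggest a ΔCp near 3 kcal/mol/K and a Tm in the low 60s, and predict about 6.5 kcal/mol at 10°C and 5.7 at 5°C. Your two high values flatten the fit and push Tm up, and the 48-hour test argues against slow equilibration.

To rule out artifacts, I would check pH first. Tris set at 25°C rises by about 0.6 units at 5°C. Measure your buffer cold, with the electrode calibrated cold, and if it has moved, repeat with the pH set at each temperature. Put a probe in the cuvette too, since samples warmer than the setpoint would contribute.

Next, plot m-values against temperature. If they jump at 5 and 10°C while the midpoints fall smoothly, suspect the baselines, add points there and refit globally with m varying smoothly.

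If those checks pass, the protein may form a dimer or a different native conformation in the cold. Repeat the 5°C melt at fivefold higher concentration, where a higher midpoint indicates association, and compare native near-UV CD spectra at 5 and 25°C. A plateau can also depend on one cysteine despite reducing agent. That may not apply to your domain, but replacing cysteines individually would test it.

Meanwhile, fit 15 to 50°C, check it against your measured Tm if that melt is reversible, and show the cold points as excluded. If the cutoff is high enough, dropping 15°C too should leave ΔCp within error.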